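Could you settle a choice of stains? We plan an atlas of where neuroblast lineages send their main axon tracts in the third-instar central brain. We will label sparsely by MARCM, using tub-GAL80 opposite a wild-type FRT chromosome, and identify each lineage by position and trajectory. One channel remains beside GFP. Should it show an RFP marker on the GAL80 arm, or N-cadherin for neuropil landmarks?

One label will choose all your cells, so ask whether it could admit a second population with different properties. That is how misidentified cells distort a result.

It certainly can in mutant studies. Central brain neuroblasts often shut off intact tub-GAL80, and their green descendants remain heterozygous, making the mutation look mild. There, you would need the RFP to verify genotypes, along with unshocked controls.

Your FRT chromosome is wild type, however, and you are asking only where tracts run. A lineage revealed by silencing is as normal as one revealed by recombination, and its axons take the same path. Some of your clones may well arise that way without changing the map.

Use the channel for N-cadherin, register the brains to those landmarks, and trace every well-isolated lineage.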